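A hasty reader might think that dropping a tiny source from an air pollution model is harmless if the fit barely changes. Yet omitting gas combustion can substantially inflate the carbon attributed to garbage burning, probably because the chemical markers they share must be assigned somewhere.

Molecular energy models offer a second case. Pinning single-atom energies to the training mean gives respectable test errors, but can turn an unsampled barrier into an energy drop, probably because the model never builds a deep binding well. Each time, an imposed choice corrupts the quantities being estimated.

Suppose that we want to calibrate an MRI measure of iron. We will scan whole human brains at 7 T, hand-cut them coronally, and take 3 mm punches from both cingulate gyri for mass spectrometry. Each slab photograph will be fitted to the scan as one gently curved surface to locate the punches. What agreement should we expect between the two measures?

This plan also prescribes part of the answer, leaving the rest of the model to absorb any mistake.

| Case | Imposed | Left to compensate | False comfort |
|---|---|---|---|
| Air | Source list | Garbage share | Similar fit |
| Molecule | Atom energies | Interactions | Low test error |
| Brain | One smooth surface | Pose and warp | Matching outline |

The hemispheres probably shift front to back during cutting, putting a step in the true surface. Smoothing over it can pair cingulate punches with the wrong voxels. Expect weaker agreement, for which the MRI measure would be unfairly blamed.

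Unlike an atom's energy, the correct offset cannot be calculated beforehand. Each hemisphere's depth has to be fitted, even though one stroke cut both. Register once with each hemisphere's 3D mask, using rigid, affine and in-plane stages. Then optimize all three displacement components together at about 32 control points, leaving room for at least 6.5 mm through-plane. Blend the transformations, and measure the error at independent midline landmarks before extracting voxel values.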